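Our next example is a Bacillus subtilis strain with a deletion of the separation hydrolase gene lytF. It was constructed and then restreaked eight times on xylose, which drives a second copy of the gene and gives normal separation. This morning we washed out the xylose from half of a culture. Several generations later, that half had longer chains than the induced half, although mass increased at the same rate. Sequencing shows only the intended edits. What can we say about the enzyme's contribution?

Rejecting this result because of the eight restreaks would be a mistake. Passaging matters when cells grow without a separation enzyme, because their defect can then fade even with no detectable suppressor. These cells had the enzyme until this morning, so those plates gave them no deficiency to adapt to. We therefore analyze the experiment normally. Compare growth rates and chain-length distributions with and without xylose across replicate cultures, and state the time since washout. Over this interval, withdrawing expression impairs separation without measurably slowing growth.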